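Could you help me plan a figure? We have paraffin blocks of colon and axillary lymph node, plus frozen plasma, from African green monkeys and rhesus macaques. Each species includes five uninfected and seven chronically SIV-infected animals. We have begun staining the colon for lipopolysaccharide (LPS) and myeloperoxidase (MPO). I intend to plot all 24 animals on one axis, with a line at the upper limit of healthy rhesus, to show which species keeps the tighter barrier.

Drop the shared line, because it could label healthy green monkeys as diseased. They carry more colonic LPS and MPO than healthy rhesus, sometimes matching infected rhesus, despite intact epithelium.

1. Make each species' uninfected group its reference. This matters most. For each marker, calculate 100 × positive area / tissue area, averaging 9–12 fields at 200× per animal. Plot the change from baseline alongside the variation between animals, with infected rhesus as your positive control.
2. Stain for claudin-3, trace three or four stitched epithelial stretches at 100×, and calculate 100 × damaged length / total length.
3. Add polyclonal anti-E. coli to the colon panel, and stain the axillary nodes for both microbial markers.
4. Check each animal's plasma LPS, soluble CD14 and intestinal fatty acid-binding protein.

High, stable staining with continuous epithelium and clean nodes indicates containment. A rise accompanied by breaks and positive nodes indicates failure. The green monkey baseline rests on few animals, so check it in your controls, staining both species together.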